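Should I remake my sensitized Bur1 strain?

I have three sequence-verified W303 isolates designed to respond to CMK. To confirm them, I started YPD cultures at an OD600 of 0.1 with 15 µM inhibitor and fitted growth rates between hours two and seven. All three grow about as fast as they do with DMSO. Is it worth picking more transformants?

Test these isolates on plates first. Your fit begins after recovery can start in liquid, about one cell cycle after dosing, whereas CMK in agar can prevent growth for days. Spot matched threefold dilutions, down to separate colonies, on YPD containing 10 µM CMK or 0.1% DMSO. After two to three days at 30°C, good isolates show little growth on CMK, while the parent tolerates both. In liquid, measure substrate phosphorylation at 15 minutes or try redosing every 20–30 minutes. Not every lab sees this pattern, so check yours with an immunoblot time course.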